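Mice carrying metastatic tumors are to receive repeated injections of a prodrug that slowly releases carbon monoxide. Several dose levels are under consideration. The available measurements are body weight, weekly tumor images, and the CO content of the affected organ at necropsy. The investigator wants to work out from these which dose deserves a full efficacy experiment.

Consider how each measurement arises. An organ reading is B + Δ + error, where B is endogenous CO and Δ is the drug's contribution remaining at sampling. B is around 8–9 pmol/mg, whereas slow release and continual clearance can keep Δ small. Detection takes about 16×(SD/Δ)² mice per group, or 36 if SD is 1.5 and Δ is 1. Nothing requires an effective dose to produce even that Δ, so demanding a rise favors excessive doses.

Tumor burden, however, accumulates the effects of successive injections. Approximately exponential growth gives log(signal) = a + b×day. Allowing treatment to shift intercept and slope adds c×treatment + d×day×treatment. Code the prodrug as 1 and its matched CO-depleted product as 0, so that d separates CO's effect from the leftover molecule's. Repeated images are correlated, so use generalized estimating equations clustered by mouse.

The rule follows and should be fixed beforehand. Advance the lowest tolerated dose whose d is meaningfully negative, with its whole 95% interval below zero. Δ may be larger in other settings, but it can guide selection only once shown to track response.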